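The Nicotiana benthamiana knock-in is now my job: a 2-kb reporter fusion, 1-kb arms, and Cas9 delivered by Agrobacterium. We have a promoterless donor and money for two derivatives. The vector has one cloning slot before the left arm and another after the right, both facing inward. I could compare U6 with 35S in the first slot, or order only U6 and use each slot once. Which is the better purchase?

The first option varies what the element is while freezing where it goes. If location is what decides the outcome, such a series can fail from top to bottom, and its variety makes the failure look conclusive.

Here the frozen choice would be the left end, reading forward, which is exactly where U6 can do nothing. I'd be tempted to blame polymerase III for stopping early in a long donor. Yet U6 reading back from the right end can give about four times the knock-in signal with an insert this size, so a full-length transcript may be unnecessary. I don't know what 35S would do. If it also failed, I'd retreat to the basic donor and might regenerate a hundred plants without a line.

I'll buy U6 in both slots. The explanation for the difference is unknown, and it's documented at just one locus, so I can't assume that the right end wins at mine. I'll make sure the releasing guide sites enclose the promoter, and that the reporter is in frame and contains an intron. Then I'll infiltrate the two derivatives beside their parent, with nuclease and guides unchanged, and take ratios to the parent on day two. After at least three independent rounds, the strongest goes to regeneration. Another promoter class can wait until both ends have had their turn.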